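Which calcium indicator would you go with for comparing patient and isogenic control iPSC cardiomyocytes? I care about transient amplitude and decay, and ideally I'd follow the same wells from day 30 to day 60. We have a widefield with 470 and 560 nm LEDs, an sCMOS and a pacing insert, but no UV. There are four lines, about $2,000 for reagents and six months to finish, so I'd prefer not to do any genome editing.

I'd use Cal-520 AM on sister wells at days 30, 45 and 60. It suits your 470 nm LED, gives a strong signal, reports decay more faithfully than most genetic sensors and costs a few hundred dollars. You give up following the same wells, because repeated loading stresses the cells, but avoid expression differences between lines and weeks of viral optimisation.

Load 2 to 4 µM with 0.02% Pluronic for 30 to 45 minutes at 37 °C, wash, and wait 20 minutes. Use the lowest concentration that gives clean traces, since excess dye buffers calcium and slows decay. Record in Tyrode's with 1.8 mM calcium at a steady 37 °C, pacing at 1 Hz, or just above the spontaneous rate, identically for all lines. After 30 seconds of pacing, capture 10 to 20 beats at 100 frames per second with binning and low light. Large regions usually handle motion well enough, and blebbistatin is best avoided because blue light inactivates it and makes it toxic.

Report background-subtracted ΔF/F0, time to peak and decay tau. Amplitude is the weaker measurement, because higher diastolic calcium in a patient line would lower ΔF/F0 even with an unchanged transient. If amplitude becomes your main finding, confirm it with Fura-2 on a borrowed rig.

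If following the same wells proves essential, transduce the cardiomyocytes around day 20 to 23 with lentiviral GCaMP6f, which needs no targeted editing. A version fused to a red protein would use your 560 nm LED to correct for expression and motion. Its own kinetics slow the measured decay and its response is nonlinear, so match expression and check the key result with dye. Ready-made virus could take a third to half of your budget.

Plan at least three independent differentiations per line, with each patient line run beside its control, and treat differentiation as the replicate. Stagger them over the first two months so there is time to replace a failure.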